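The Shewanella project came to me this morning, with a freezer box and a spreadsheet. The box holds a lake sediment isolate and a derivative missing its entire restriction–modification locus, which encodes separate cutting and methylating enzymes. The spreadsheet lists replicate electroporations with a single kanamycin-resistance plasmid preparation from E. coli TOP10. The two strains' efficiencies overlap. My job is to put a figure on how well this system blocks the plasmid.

My first instinct was to divide the columns, but that assumes all other barriers are equal in the two strains. I cannot assume that once methylation is gone. A Type IV nuclease could have come out of repression and be cutting the Dcm-methylated TOP10 DNA. I have no good estimate of how likely that is, and this spreadsheet cannot tell me.

So the figure must wait for an endonuclease-only mutant. I will subtract the wild type's mean log efficiency from that mutant's, using unprotected plasmid, and back-transform the difference and its interval. Plasmid extracted from the wild type should give roughly one.

I will also try plasmid from TOP10, the wild type and the locus deletion in every recipient. Should the deletion favour its own DNA, I will see whether another passage through E. coli cancels that. I will then grow its competent cells with the methyltransferase or empty vector. Rescue confined to methylated DNA would justify looking for an induced nuclease. If the mutants instead match across sources, the old comparison stands.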